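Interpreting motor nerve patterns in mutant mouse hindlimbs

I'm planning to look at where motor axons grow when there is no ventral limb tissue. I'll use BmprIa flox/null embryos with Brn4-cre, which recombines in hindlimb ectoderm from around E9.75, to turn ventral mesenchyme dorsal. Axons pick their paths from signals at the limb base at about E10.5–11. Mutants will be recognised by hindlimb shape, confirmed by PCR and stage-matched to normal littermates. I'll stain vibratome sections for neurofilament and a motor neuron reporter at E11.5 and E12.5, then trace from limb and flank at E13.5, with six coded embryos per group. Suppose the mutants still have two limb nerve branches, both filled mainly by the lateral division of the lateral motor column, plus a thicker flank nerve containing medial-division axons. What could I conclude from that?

The obvious reading is that lateral axons accept dorsalised mesenchyme in either half of the limb, while medial axons reject it and take a third route into the flank.

That reading could be undermined if conversion were incomplete when the axons arrived. Recombination starts only about 18 to 30 hours before they choose, and existing receptor must turn over, so some ventral tissue might persist at the limb base. But consider what that tissue would do. It would admit medial axons and repel lateral ones, making the ventral branch look more normal. You would be seeing the opposite on both counts, with lateral axons filling that branch and medial axons going elsewhere. Leftover ventral limb tissue could account for a few medial axons still entering, but it would not produce this switch. The E11.5 and E12.5 sections will also show whether the altered nerve pattern is present early, before the tracing stage.

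The straightforward interpretation therefore holds, provided the pattern is consistent across your coded embryos. Two nerve branches can form without normal ventral limb identity, so branching is separable from the choice of which axons fill each branch. Dorsal-type mesenchyme supports lateral axons in both positions and largely excludes medial axons. Motor axons at the limb base thus have three available routes, namely dorsal limb, ventral limb and flank, and medial axons take the flank when ventral limb tissue is unavailable.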